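Does chemical treatment really erase what you hope to measure? Brief formalin fixation might be expected to wash drugs out of a rat's eye. Yet pigmented eyes can retain most of the drug, for reasons not established, while becoming easier to dissect. Albino eyes lose more.

Likewise, biotin-tagged tissue is often thrown away after an avidin-based stain, lest the stain block protein capture. With Deep Space Black, the protein profile stays similar, probably because hot detergent removes the avidin. In both cases, the needed feature outlasts the processing.

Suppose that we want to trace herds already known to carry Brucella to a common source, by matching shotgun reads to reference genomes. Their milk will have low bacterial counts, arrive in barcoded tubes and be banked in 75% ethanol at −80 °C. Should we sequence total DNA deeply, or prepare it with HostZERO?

Here ethanol is the feared treatment, and the needed feature is bacterial DNA's protection from the kit's nuclease. Presuming it lost leaves mostly cow reads, and perhaps too few others to identify a strain. Choose depletion, which can detect 20–30 cells/mL after this storage, although the reason is unknown and partial losses are possible.

1. Pellet 4 mL, drain well and resuspend in 200 µL of PBS.
2. Deplete before bead beating.
3. Include kit blanks, as contamination can mimic Pseudomonadaceae enrichment.
4. Confirm the gain in milk spiked before preservation, against undepleted and unspiked portions.
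5. Sequence enough for about 4,000 Brucella reads per sample to find the closest reference strain, but expect to need 100,000 or more for the SNP comparison that could link herds to a common source.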